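Dear student,

People who use biotin-tagging enzymes naturally suppose that a working one will label itself. AirID, on its own, gives no such band despite being active, possibly because it has no suitable lysines exposed. Offer it an acceptor protein and its activity appears. The convenient check asks for more than the ability under test.

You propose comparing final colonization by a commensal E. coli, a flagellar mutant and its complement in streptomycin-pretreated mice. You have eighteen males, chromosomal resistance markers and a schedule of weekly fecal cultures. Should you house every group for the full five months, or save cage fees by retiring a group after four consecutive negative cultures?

Your stopping rule relies on a secondary event, and whenever that event can fail independently, real positives get discarded. Shedding is your self-labelling band. Retire mice for lacking it, and you may record clearance for a strain still present, while losing the animals that could demonstrate rescue.

Keep them all. For reasons unknown, strains can remain in the intestine after 7 to 12 weeks without a positive pellet, and a complement can reach wild-type loads there. The evidence is limited, so find out for yours. Unlike the enzymologist's second test, yours is terminal and needs a common date. On that day, collect feces, then weigh and plate contents from each mouse's proximal small intestine, ileum, cecum and colon separately. Base final colonization and rescue on those counts.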